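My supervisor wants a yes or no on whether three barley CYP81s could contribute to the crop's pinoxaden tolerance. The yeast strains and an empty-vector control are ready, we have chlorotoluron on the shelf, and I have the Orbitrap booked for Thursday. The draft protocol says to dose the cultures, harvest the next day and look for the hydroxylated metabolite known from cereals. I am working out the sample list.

What will actually be in those flasks after a day? Pinoxaden loses its ester first, so my starting ion is [M+H]+ 317.186. Methyl hydroxylation gives a primary alcohol at 333.181, which can continue to the aldehyde at 331.165 and the acid at 347.160. That last step is effectively one-way, so reductases won't protect the draft protocol's only target. I'll search the medium for all three, expecting mainly acid and probably a small peak. It must exceed empty vector and fragment appropriately.

The evidence for this expectation is narrow, so I'll add samples at 1, 3 and 6 hours to look for transient alcohol. If I can obtain the alcohol, feeding it to the control strain will tell me whether yeast can finish the oxidation.

Chlorotoluron will check that each enzyme works, but its turnover cannot validate a pinoxaden negative. Any such negative goes on to microsomes before I answer no. If the assays disagree, I'll match doses and measure uptake. Finding acid would support the first hydroxylation without showing which product dominates in barley.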